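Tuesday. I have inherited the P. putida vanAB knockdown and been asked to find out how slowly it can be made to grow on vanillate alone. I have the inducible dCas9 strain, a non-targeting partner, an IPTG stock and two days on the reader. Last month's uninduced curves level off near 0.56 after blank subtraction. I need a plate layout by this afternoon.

My instinct is to induce immediately, but these cells need VanAB to start growing at all, so I might just favor the poorly repressed ones. Inducing in early exponential phase could make the lowest rate almost twofold lower.

How late is too late? Clearing old enzyme takes about three doublings, and 0.56 / 8 is 0.07. I'll add IPTG once ln(OD) climbs steadily, before corrected OD reaches 0.07.

The precedent is thin, so I'll include time-zero induction too. For each schedule I'll take the smallest short-window slope and check it against the induced non-targeting strain at matching density.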